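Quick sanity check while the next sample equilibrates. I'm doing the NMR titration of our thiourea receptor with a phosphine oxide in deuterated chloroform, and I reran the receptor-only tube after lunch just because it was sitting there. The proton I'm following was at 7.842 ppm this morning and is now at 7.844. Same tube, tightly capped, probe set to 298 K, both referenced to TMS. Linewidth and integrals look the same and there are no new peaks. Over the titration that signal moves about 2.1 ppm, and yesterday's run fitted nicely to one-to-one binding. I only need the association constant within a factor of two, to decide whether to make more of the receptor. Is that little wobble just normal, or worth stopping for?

That's normal, so carry on. A change of 0.002 ppm is about 1 Hz on a 400 or 500 MHz instrument, well within what you'd expect from peak picking, shimming and tiny temperature differences, especially for a thiourea NH. With the same linewidth and integrals and no new peaks, nothing suggests the sample has changed.

It's also only about 0.1% of your 2.1 ppm binding shift. Its effect on the association constant will be smaller than that of ordinary weighing and pipetting errors, and nowhere near a factor of two.

Keep this morning's 7.842 ppm as the free receptor value, jot down the repeat as a stability check, and run the next sample when it's ready.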